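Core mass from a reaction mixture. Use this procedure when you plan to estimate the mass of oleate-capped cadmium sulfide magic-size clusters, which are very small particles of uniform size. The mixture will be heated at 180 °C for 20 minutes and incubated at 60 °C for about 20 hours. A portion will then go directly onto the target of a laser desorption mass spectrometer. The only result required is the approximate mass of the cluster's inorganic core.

A mass spectrum arises when the laser releases ions from the deposited material and the instrument sorts them by mass-to-charge ratio. Here that material is the reaction mixture itself.

Trouble comes when oleate-capped CdS clusters are purified with isopropanol and toluene, which sometimes generates ordinary quantum dots. Temperature also interconverts their two isomers, which absorb at 311 and 322 nm. Experience varies among laboratories, so people isolating powder for structural work should compare its absorption before and after each stage. This procedure involves no purification, and isomers have the same mass.

1. Keep the oleate preparation as written, because the unpurified mixture stays free of detectable dots during this incubation.
2. Calibrate with standards that bracket the expected mass, because the assignment depends on an accurate scale.
3. Deposit the mixture and use the lowest laser power that gives a clear signal, because excess energy fragments clusters.
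4. Assign the charge and allow for any attached ligands as usual, because the instrument measures the whole ion. Report the resulting core mass.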